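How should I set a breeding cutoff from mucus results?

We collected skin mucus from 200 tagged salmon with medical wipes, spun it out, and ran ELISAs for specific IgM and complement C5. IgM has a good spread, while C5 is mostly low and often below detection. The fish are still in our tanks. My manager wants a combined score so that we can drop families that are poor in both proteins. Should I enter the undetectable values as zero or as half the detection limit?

Neither is safe yet. Wipes can preserve salmon IgM while retaining C5, so your score could penalise families for protein left in the wipe.

Split scraped mucus from spare fish into equal aliquots, and spin them through filters containing your wipe, gauze, or no absorbent. Assay both proteins and calculate percentage recovery as 100 × absorbent concentration / control concentration. Gauze is promising for C5, but the evidence is thin and brands may differ. If the wipes lose C5, resample it with a material giving high, consistent recovery before scoring. No multiplier can restore undetectable values.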